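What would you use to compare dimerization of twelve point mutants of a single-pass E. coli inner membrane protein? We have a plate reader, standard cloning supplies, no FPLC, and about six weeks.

I'd use the bacterial adenylate cyclase two-hybrid system (BACTH) with a 96-well beta-galactosidase readout. It needs no purification.

- In weeks one and two, fuse T18 and T25 to the cytoplasmic end, using pUT18C and pKT25 for a cytoplasmic N terminus, or pUT18 and pKNT25 for a cytoplasmic C terminus. If your mutations are periplasmic, also fuse the tags to that domain alone, with no anchor or signal peptide, so it stays in the cytoplasm. Full-length fusions can hide defects, possibly through membrane crowding or bridging by native partners. Skip this if the helix drives dimerization or folding needs periplasmic disulfides or cofactors. Confirm in BTH101 that wild type gives a signal well above an unrelated partner in the same compartment, including zipper and empty-vector controls.
- In weeks three and four, put each mutation into both plasmids and sequence them, using the isolated domain for periplasmic mutations if its wild type is strongly positive. The same mutagenic primers usually serve for both.
- In weeks five and six, grow four colonies per pair overnight at 30 °C with antibiotics and 0.5 mM IPTG. Permeabilize, follow ONPG hydrolysis at 420 nm, and divide the slope by OD600. Repeat on three days, and immunoblot the fusions, since an unstable mutant looks like a dimerization defect.

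Try wild type with less IPTG early on, because a saturated signal hides modest defects.

If all twelve mutations lie in the transmembrane helix, TOXCAT or its fluorescent version, TOXGREEN, is a good alternative that needs only one construct per mutant, though it tests the helix alone. If the fusions fail, use disulfide crosslinking of a single interface cysteine, read on nonreducing immunoblots.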